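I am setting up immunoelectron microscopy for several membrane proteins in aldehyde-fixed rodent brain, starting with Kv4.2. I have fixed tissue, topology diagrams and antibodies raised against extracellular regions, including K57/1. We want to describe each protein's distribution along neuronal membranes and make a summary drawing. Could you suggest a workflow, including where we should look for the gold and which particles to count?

Establish the labeled side for each antibody and preparation before writing any counting rule. Reading it from the immunogen can fail. K57/1 was raised against an extracellular loop, yet it specifically labels the cytoplasmic side in fixed rodent amygdala.

1. Look for observations with each antibody in similarly fixed tissue, and prefer them to predictions. For K57/1, expect gold along the inner side of extrasynaptic membranes of somata, dendrites and spines.

2. Run a permeabilized pilot, even for nominally extracellular epitopes. A suitable starting point is 4% formaldehyde, 0.05% glutaraldehyde and picric acid, followed by sucrose cryoprotection and freeze-thawing.

3. Score both sides of cleanly cross-sectioned membranes. Process an antibody against an intracellular region of the same protein in parallel, and compare side and distribution.

4. Confirm with a method that has different weaknesses. Peroxidase product diffuses but identifies the compartment. SDS-digested replicas avoid penetration limits and separate the leaflets. Cytoplasmic epitopes normally label the protoplasmic face and extracellular ones the exoplasmic face. Inspect both, since K57/1 labels the protoplasmic face.

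5. Process knockout tissue identically, ideally with an independent marker for the relevant cells. Accept label on the unexpected side if it disappears there and matches the second antibody.

6. Build your counting rules and double labeling around the observed side. Use matched complementary replicas when two antibodies label opposite faces.

In your drawing, show the predicted epitope and observed label separately. The evidence for the K57/1 reversal is sparse and qualitative, and its cause is unknown. It does not imply that your other antibodies will behave similarly, predict binding to live cells, or revise the channel's native topology. Even a clean knockout tells you only that labeling depends on the protein, leaving the bound epitope unidentified.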